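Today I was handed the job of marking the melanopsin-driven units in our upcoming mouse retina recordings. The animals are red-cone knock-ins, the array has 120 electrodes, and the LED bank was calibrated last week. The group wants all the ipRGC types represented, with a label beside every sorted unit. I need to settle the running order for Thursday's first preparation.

Most people would block synapses and keep whatever still responds. I'd get perhaps a third of the candidates, probably mainly M1, because weaker cells may not spike unaided. So I'll start drug-free, alternating melanopsin-high and melanopsin-low steps, equal for cones and both rod-saturating. A cell qualifies if the high step raises late firing without similarly raising onset firing. Blockade comes afterwards, and either pass earns a putative label, as the populations hardly overlap. Other groups' findings are inconsistent, so I'll need to check both tests on melanopsin-knockout retinas.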